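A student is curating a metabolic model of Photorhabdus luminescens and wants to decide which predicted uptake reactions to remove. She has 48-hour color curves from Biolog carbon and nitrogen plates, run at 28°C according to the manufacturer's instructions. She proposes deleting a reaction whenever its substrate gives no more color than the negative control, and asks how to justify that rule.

Color comes from respiration, which depends on a usable substrate, the complementary nutrient and a tolerable fluid. A blank therefore counts against a substrate only when the other two conditions hold. Standard IF-0a reportedly inhibits Photorhabdus, so substitute ammonium-free M9 salts. Tested strains cannot use inorganic nitrogen, so carbon plates get 0.05% Casamino Acids. Nitrogen plates need carbon without nitrogen, so they get 20 mM mannose instead. Rerun the plates this way before deleting reactions. Since the evidence is limited, also compare both fluids with both supplements present, matching dye and cell density.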